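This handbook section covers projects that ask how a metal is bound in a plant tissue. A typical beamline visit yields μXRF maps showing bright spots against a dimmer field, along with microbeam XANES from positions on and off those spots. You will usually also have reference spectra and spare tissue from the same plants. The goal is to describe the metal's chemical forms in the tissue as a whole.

1. Measure bulk XANES on matched tissue and compare it with the hotspots. This matters most. Off-spot positions that yield clean spectra may be moderately enriched, so they can match hotspots even when another ligand dominates overall. Keep tissue frozen or use a broad beam on intact material, because fresh grinding can mix metal with vacuolar acids.

2. Mark every point on the map's intensity histogram, allowing for thickness. Label its loading high, moderate or low, since lying outside a spot does not make it dilute. Reach faint tissue by counting longer, widening the beam or summing weak spectra.

3. Calculate your coverage, w, to see how much metal the points represent. Divide background-subtracted counts in the sampled intensity range by the total for a representative map. A species with fraction f there has a whole-tissue fraction between w × f and w × f + 1 − w.

4. Fit all spectra with shared standards and calibration, because the differences are small. Zinc histidine's edge lies about 1 eV below zinc malate's, and its white line is lower and broader. A malate component may also represent citrate or hydrated zinc. Check coordination by EXAFS, expecting Zn–O/N distances of about 1.96–2.03 Å for tetrahedral sites and 2.06–2.12 Å for octahedral sites.

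5. Fit the bulk spectrum as a mixture of your point spectra. A mismatch suggests an overlooked pool or a preparation artifact. Evidence separating these causes is thin, so check ground against intact material.

6. Rest whole-tissue conclusions on the bulk. Points can stand in for it when they match it or demonstrably cover the concentrations holding most of the metal. If you have neither bulk data nor that coverage, report the measured locations and their loading, and state that whole-tissue speciation is undetermined.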